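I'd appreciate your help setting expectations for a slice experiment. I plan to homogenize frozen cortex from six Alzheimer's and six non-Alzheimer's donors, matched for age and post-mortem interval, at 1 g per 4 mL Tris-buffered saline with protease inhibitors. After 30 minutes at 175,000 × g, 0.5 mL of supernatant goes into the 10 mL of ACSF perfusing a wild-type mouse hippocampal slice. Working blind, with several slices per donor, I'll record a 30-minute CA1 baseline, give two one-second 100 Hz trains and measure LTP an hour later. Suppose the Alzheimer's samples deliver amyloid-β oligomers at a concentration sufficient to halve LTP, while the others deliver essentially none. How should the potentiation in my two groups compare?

Crude extract carries more than amyloid-β, so could something else alter the comparison? Buffer, protease inhibitors and ordinary brain solutes enter both baths at the same roughly 20-fold dilution, and your donors are matched. Disease-associated material such as soluble tau might add some inhibition, which matters for assigning mechanism. To erase the difference, though, it would have to counteract an oligomer dose already sufficient to halve LTP, and there is little reason to expect that.

With slices averaged within donors, expect the Alzheimer's group to show about half the potentiation of controls. For example, if control responses reach roughly 150% of baseline, the Alzheimer's group should reach about 125%.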